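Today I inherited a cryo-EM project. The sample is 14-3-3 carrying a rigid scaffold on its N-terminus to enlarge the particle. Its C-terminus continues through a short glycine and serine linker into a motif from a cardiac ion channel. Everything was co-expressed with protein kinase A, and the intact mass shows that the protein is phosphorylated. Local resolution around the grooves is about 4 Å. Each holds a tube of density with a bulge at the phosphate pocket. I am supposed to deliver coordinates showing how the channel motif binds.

I could dock a known complex and rename its residues, but that would assume the identity of the bulge. The kinase had access to the linker too. A serine just before the motif's arginines resembles a normal site when read backwards, and it can apparently be phosphorylated and bind in reverse. Using a microscope changes none of that, and at 4 Å both arrangements could fill this tube.

I will first list every serine and threonine in the tail, marking those with arginines two or three positions away on either side. Then I will inspect the map with no peptide fitted, using a reconstruction without imposed symmetry, since the grooves may have different occupants.

My best evidence will be the tether. I need to locate the conserved C-terminal tryptophan of each subunit that could supply the tail, and measure from its alpha carbon to that of the bound residue. A candidate n positions later reaches at most about 3.5 × n Å. A long gap therefore eliminates early candidates, although a short gap cannot eliminate a later one on a loop.

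Next I will trace the connection, count the residues it can hold and note which end of the groove it enters. A continuous path too short for the intended count would point to the linker. I will build every feasible candidate in both directions, refine them identically, and compare connectivity, geometry, bulky side chains and fit to a half-map excluded from refinement.

I will request mass spectrometry to count and locate the phosphates, remembering that a modified site need not be the bound one. Evidence for reversed binding is thin and its frequency is unknown, so the stronger check is to replace the linker serines with alanine and see whether the density changes. Future linkers should contain no serine or threonine.

If the models tie, I will deliver only the supported backbone and phosphate, labeled as ambiguous.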